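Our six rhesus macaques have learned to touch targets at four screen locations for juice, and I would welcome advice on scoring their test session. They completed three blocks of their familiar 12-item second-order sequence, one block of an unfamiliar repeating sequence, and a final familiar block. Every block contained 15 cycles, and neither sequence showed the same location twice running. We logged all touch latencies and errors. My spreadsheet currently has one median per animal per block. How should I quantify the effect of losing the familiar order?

Go back to the touch logs and split the blocks into cycles. Fifteen cycles give a monkey plenty of opportunity to adjust, so a block median could mostly describe an animal that has already adapted. Slow touches while it settles back into the familiar order could then lift your comparison value. The effect would be squeezed from both ends.

Before looking, define "early" as touches 3 to 26 and "late" as touches 157 to 180. The first two are excluded because predicting a location requires the previous two. Use correct touches throughout.

Next, graph median latency per cycle over the last three blocks, for each animal and for the group. People seem to start adjusting within two or three cycles, but that estimate comes from a little human gaze evidence. Your graph will show whether macaques behave similarly.

Then obtain three separate measures for each monkey:

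- **The initial cost** is the early unfamiliar median minus the late median of the preceding familiar block. If pauses normally make the animals start blocks faster or slower, subtract that block's early median instead. This answers your question most directly.
- **Adaptation** is early minus late in the unfamiliar block, less early minus late in the preceding block. The correction allows for routine drift, such as waning interest in juice.
- **Recovery** is the approach to baseline over successive cycles of the final block. Leave out its first three cycles if you use it to correct for session drift.

Keep your whole-block contrast alongside these. Provided the baselines are comparable, initial cost minus whole-block cost estimates how much was diluted. If latency stays level throughout the unfamiliar block, favour the whole-block figure, which is less noisy.

Test split-half reliability before interpreting differences between monkeys. Remember too that an animal may speed up simply by giving up its old expectations, so adaptation does not prove it learned the second order.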